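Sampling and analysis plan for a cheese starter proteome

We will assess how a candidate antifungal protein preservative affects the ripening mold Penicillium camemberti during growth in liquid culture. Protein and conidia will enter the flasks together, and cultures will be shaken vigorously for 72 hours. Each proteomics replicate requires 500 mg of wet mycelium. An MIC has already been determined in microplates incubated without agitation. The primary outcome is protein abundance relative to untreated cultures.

Sample collection will wait until a flask pilot has identified a dose permitting partial growth. Simply taking a tenth of the plate MIC risks losing every treated sample. Antifungal proteins can suppress a shaken culture completely at some sixtyfold below that MIC, and almost completely at over a hundredfold below it, even with more nutrients and conidia. Support comes from only one protein and fungus, so no conversion factor will be assumed.

The pilot will reproduce the final vessel, volume, agitation, medium, inoculum and duration. It will include untreated controls and serial twofold doses from MIC/16 through MIC/1,024, widened in either direction if necessary. We will adopt a dose that repeatedly reduces wet mass while leaving a practical harvest. Flasks per replicate will equal 500 mg divided by the treated yield in milligrams, rounded up.

Before comparing proteomes, we will check the treated-to-control biomass ratio against the pilot. Under severe inhibition, differences will be reported as possibly reflecting delayed development. Potency in flasks will not be extrapolated to cheese surfaces.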